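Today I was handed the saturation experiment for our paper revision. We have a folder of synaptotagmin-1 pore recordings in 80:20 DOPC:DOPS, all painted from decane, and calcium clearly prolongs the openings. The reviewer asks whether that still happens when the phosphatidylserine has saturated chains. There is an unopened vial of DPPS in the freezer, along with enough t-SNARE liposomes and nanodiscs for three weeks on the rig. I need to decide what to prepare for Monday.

I should dry both lipid mixtures onto the aperture from water and use decane only for resealing. Painting needs dissolved lipid, and DPPS is too insoluble in decane, even if I try warming it or starting from chloroform. A membrane that happened to seal could be short of DPPS by an unknown amount. Falling back on an unsaturated lipid would abandon the reviewer's question, and adding about 25% cholesterol would erase the insertion barrier that DPPS creates.

Half a milliliter of each suspension is plenty. At 30 mM in pure water, I need 9.4 mg of DOPC plus 2.3 mg of DPPS, or 2.4 mg of DOPS for the control. Our old recordings cannot serve as that control, because I would be changing preparation and composition together.

For each cup, I will mix 5 µL of suspension with 1 µL of t-SNARE liposomes (roughly 400 µM lipid and 400 nM protein), so nothing needs fusing in later. The droplet goes over the aperture, and the cup lies horizontally in the vacuum desiccator for 60 minutes.

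As soon as it is dry, I will mount it and fill trans with 25 mM HEPES, 10 mM KCl, pH 7.4. The hole will be blocked, so I must press hard on the top until some buffer passes. Then cis gets 25 mM HEPES, 100 mM KCl, and I close the hole with a fine brush carrying only decane. After capacitance shows thinning, I will exchange cis and add nanodiscs if the baseline is quiet. Multiple pores would tell me to cut the t-SNARE.

I expect 0.5 mM free calcium to stabilize pores in DOPS and do nothing detectable in DPPS. A faulty preparation could also do nothing, so I need synaptotagmin-7 nanodiscs, which should still respond. The method rests on few recordings, and our reply must say that decane remains and composition is inferred.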